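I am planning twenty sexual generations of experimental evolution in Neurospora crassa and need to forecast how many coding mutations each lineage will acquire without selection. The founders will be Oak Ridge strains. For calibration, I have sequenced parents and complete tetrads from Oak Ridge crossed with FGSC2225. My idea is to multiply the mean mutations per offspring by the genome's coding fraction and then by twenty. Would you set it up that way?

Your forecast would contain two errors that do not cancel. FGSC2225 (Mauriceville) largely lacks repeat-induced point mutation (RIP), even when its mate is proficient. It contributes around 5 mutations per cycle to a proficient genome's 135 or so, which roughly halves your mean. Meanwhile, RIP concentrates in repeats, so scaling a proficient total by the coding fraction overstates coding mutations about tenfold.

Start by assigning each 2:2 mutation to a parent through linked polymorphisms, counting it once per ascus and setting 3:1 events aside. Confirm that the Oak Ridge genome shows clustered transitions in repeats, and leave Mauriceville out of the calibration.

Next, count Oak Ridge's coding mutations directly. Divide by simulated-mutation recovery separately for duplicates (more than 65% identity over 100 bp or longer), their 400 bp flanks, and remaining sequence. Add the results, divide by the number of asci, and multiply by twenty. Expect something on the order of a hundred per lineage.

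Finally, check rid and pilot-cross each founder, especially any carrying a duplication you want mutated. Rates vary widely among proficient strains, so one cross gives only a provisional forecast.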